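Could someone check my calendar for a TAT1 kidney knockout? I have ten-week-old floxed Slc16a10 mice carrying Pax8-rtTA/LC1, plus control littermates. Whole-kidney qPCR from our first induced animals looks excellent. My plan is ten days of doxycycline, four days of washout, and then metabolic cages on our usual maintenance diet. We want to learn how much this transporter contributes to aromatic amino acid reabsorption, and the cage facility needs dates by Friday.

Move the collection to five weeks. Your calendar allows for recombination and washout, but the TAT1 already in the membrane also has to disappear. Tubular cells persist, and a stable transporter can remain for weeks after its mRNA is gone. At two weeks you could still have roughly two thirds of it in cortex, where most amino acids are reabsorbed.

I would give the facility these dates.

1. Supply both genotypes with 2 mg/mL doxycycline in 2% sucrose on days 0–10.
2. Give a booster on days 28–30.
3. By day 28, divide each genotype between isocaloric 18% and 40% casein diets, keeping induction age matched.
4. Habituate the mice to metabolic cages on days 32–34, offering food for 16 hours from lights-off.
5. Collect urine on days 35–36, followed by plasma and kidneys. Hold a later slot in reserve.

Keep the high-protein arm even if space is tight. Spare capacity can make a knockout look almost normal until you load the system. Run the whole urinary amino acid panel, since cooperating exchangers may be affected too, and remember that normal plasma does not exclude urinary loss.

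Let cortical protein decide the final date. Take pilot kidneys at about two, four and five weeks, and immunoblot membrane fractions from cortex and medulla separately. Faster loss in medulla can make a whole-kidney blot misleading. Using normalized signals, calculate depletion as 1 − (knockout/control), and aim for about 90% in cortex. Co-stain sections with B0AT1 to confirm loss in proximal tubules, then repeat these checks on the experimental mice.

The pilot matters because this schedule comes from limited experience with LAT4. Five weeks is not a proven minimum, and the booster's contribution apart from the wait is unknown. TAT1 could clear sooner or later.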